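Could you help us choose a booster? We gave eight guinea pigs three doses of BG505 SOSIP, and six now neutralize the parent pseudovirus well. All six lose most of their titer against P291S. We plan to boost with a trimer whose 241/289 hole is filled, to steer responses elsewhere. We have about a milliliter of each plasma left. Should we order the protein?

Hold the order, because P291S also blocks C3/V4 antibodies and you may be targeting the wrong site. First compare the parent with individual 241, 289 and 465 knock-ins, glycan 339 and 392 deletions, and 357–360 mutants. Look for titers that fall by over half.

Proceed if S241N reduces neutralization, C3/V4 changes mostly do not, and footprints exclude fusion-peptide antibodies. If 357–360 matters, plan around C3 instead. Accompanying 339/392 dependence with S241N tolerated points to C3/V4. Accompanying T465N loss with both other knock-ins tolerated suggests C3/465, but T465N is not a validated discriminator.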